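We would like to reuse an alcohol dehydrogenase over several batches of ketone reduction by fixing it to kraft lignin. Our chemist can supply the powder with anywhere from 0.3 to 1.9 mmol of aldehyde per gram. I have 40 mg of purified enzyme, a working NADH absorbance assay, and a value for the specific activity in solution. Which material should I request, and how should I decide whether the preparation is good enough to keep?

Most people would request the fewest aldehydes, hoping to spare the enzyme from distortion by multipoint attachment. On lignin that choice can sacrifice most of the attainable activity, probably because exposed hydrophobic backbone does more harm than the extra bonds. Binding can look complete either way.

1. Request about 1.5 mmol/g as your main material. This is the most important choice. The evidence is narrow and fixes no optimum, so include a lower and a higher density. Offer each 5 mg of protein per gram for the same time.

2. Treat some carrier with sodium borohydride and wash it before it meets the enzyme. With the aldehydes gone, substantial uptake means that the lignin is adsorbing protein noncovalently.

3. Assay the supernatants and washed solids, and rank the solids by activity per gram. Yield is (offered activity − supernatant activity) / offered activity. Recovery is bound specific activity / free specific activity.

4. If yield is high, recovery is poor and the control binds strongly, cover the backbone. Incubate the carrier overnight in 10 mg/mL polyethyleneimine at pH 10, reduce with borohydride, and wash. Bind the enzyme for one hour in 10 mM phosphate at pH 8. Attachment is now ionic. If you need it to be covalent, graft glucosamine and oxidize it with periodate instead. Coating may double or triple recovery, whereas ethanol, glycerol or detergent in the binding buffer is unlikely to help.

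5. Wash a sample of the reversibly bound preparation with 3 M sodium chloride and then ethanol, following the protein on a gel. Anything released only by ethanol points to remaining hydrophobic contacts.

6. Run successive ketone reductions with your best preparation to confirm that its activity lasts.

Budget for losing four fifths or more of the soluble activity. If recovery stays around a percent or less even after coating, change carriers.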